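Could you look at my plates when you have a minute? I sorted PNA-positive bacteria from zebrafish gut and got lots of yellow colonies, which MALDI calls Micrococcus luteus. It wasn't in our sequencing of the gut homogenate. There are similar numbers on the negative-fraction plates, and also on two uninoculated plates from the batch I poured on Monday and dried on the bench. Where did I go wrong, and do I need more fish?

From your description, the plates almost certainly picked up Micrococcus during pouring or drying, and you probably don't need more fish yet. The uninoculated plates are the deciding evidence, since they grew similar numbers without meeting either sample or sorter. M. luteus is common on skin and in room air, so bench drying is my first suspect. None of this suggests that your PNA staining or sort failed.

Discard Monday's unused plates. Pour a fresh batch in a clean cabinet and dry it there for 20 to 30 minutes, or leave the plates closed at room temperature overnight. Incubate two or three unopened at your culture temperature for three days before trusting the batch. If those grow too, look at where the colonies sit. Surface growth points to air or handling, whereas colonies within the agar suggest contamination before it set, so check the bottle, supplements and dishes.

Keep the sorted plates, because your binders may still be there. Give them up to a week at about 28°C and restreak anything unlike the colonies on the blanks onto clean agar. Don't reject everything yellow, since fish bacteria such as Flavobacterium and Chryseobacterium are yellow too. A Gram stain quickly separates those rods from the Gram-positive tetrads of Micrococcus. Identify the purified isolates by MALDI, compare them with your sequencing, and restain with PNA, with and without a preincubation of the lectin in 0.2 M galactose. Specific binding should fall sharply with the sugar.

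If nothing else grows, replate any leftover sorted fraction or sort again from homogenate frozen in glycerol. You only need more fish if you have neither usable isolates nor viable stored material. On that next sort, plate some sheath fluid and unsorted homogenate to check sorter cleanliness and bacterial recovery, and freeze spare homogenate in 15 to 20% glycerol.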